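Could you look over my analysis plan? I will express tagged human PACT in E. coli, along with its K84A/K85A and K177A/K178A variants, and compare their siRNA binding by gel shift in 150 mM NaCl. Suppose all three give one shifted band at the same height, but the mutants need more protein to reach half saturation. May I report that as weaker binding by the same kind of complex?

Yes. That reading fails when a mutation changes how many proteins the complex holds, as the equivalent substitutions do in purified human TRBP. Those mutants bind more weakly but produce a slower band, and their complexes enlarge with protein concentration, so they need sizing by gel filtration before their Kd values are interpreted.

Your protein is PACT, in which these substitutions lower affinity while preserving complex size and mobility. Bands at the same height are just what you should expect, and the standard analysis applies.

Titrate each protein up to 1,300 nM against 0.5 nM labeled siRNA, keeping wild type on the same gel. Calculate the fraction bound in each lane as shifted signal divided by total signal, and fit the curves for Kd. For an energy difference, use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with T as your binding temperature in kelvin.

Leave "1:1" out of the legend, because PACT's single band appears to contain a dimer. Report the higher Kd values as weaker binding by the same kind of complex.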